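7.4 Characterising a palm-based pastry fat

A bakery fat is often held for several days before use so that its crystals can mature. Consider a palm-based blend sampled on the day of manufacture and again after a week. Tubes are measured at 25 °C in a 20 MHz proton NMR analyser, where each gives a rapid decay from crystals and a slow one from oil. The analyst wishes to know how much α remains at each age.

Assigning one function to each phase is unreliable, because the α Gaussian can absorb β/β′ signal that a single damped sinc misses. In partly melted fat, the wrong polymorph may appear dominant.

Acquire instead about 100 µs of free induction decay, followed by CPMG echoes covering the oil's decay. Solve for amplitudes alone by non-negative least squares, using these restricted families.

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 20 linear, 11–13 µs |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 40 linear, A = 0.145–0.190 rad/µs |
| β/β′ | exp(−t/T) | 100 logarithmic, 17–45 µs |
| Semisolid | exp(−t/T) | 100 logarithmic, 50 µs–2 ms |
| Liquid | exp(−t/T) | 100 logarithmic, 2 ms–1.2 s |

Fix B beforehand at the value that best fits a well-tempered reference, typically 0.060–0.067 µs⁻¹. Each fraction is its class's share of the total amplitude, with both β/β′ rows combined and semisolid listed separately.

The estimates are semi-quantitative and leave β and β′ unresolved. These windows have only limited support, from cocoa butter, so palm blends require confirmation by diffraction.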